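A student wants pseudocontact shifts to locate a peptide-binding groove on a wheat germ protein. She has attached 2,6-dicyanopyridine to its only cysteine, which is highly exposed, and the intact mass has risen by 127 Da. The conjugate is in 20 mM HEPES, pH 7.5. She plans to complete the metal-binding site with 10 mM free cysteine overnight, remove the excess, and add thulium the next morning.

The buffer contains no NaCl, and the planned cysteine concentration is fifty times lower than this step calls for.

**1. What will she probably have in the morning?**

She will probably have unchanged conjugate. Related cyanopyridine ligations work with millimolar aminothiol, but condensation onto protein-bound dicyanopyridine is much slower and depends on salt. Without salt, expect neither nitrile to react overnight at 10 mM cysteine. Adding 300 mM NaCl alone is likely to convert just one, since the reaction tends to stop halfway below 100 mM aminothiol. The binding site needs both. Salt may screen charge repulsion, although that explanation is untested and the size of the effect may vary between proteins.

**2. How should she prepare the tag?**

She needs salt and concentrated cysteine together. For any fresh batch, she should reduce the protein, remove the reductant, and incubate 50 µM protein with 250 µM 4-fluoro-2,6-dicyanopyridine overnight at pH 7.5 and 25 °C. Her present sample has already passed this stage.

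Next, she should exchange it into 50 mM Tris-HCl, pH 7.5, with 300 mM NaCl. The condensation takes 30 minutes at 25 °C with final concentrations of 50 µM protein, **0.5 M cysteine, 300 mM NaCl**, 50 mM Tris-HCl and 10 mM TCEP, adjusted to pH 7.5. The TCEP prevents cystine from precipitating.

**3. When can she add thulium, and how much?**

The mass must first be 335 Da above that of the untagged protein. A gain of 231 Da means one condensation, and should prompt a check of salt and cysteine concentrations before any longer incubation. Once conversion is complete, she can move to low-salt NMR buffer. She should measure concentration at 280 nm, adding 6850 M⁻¹ cm⁻¹ to the protein's extinction coefficient, and titrate to about 0.6 ions per tag. Substantially more can broaden signals and precipitate protein.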